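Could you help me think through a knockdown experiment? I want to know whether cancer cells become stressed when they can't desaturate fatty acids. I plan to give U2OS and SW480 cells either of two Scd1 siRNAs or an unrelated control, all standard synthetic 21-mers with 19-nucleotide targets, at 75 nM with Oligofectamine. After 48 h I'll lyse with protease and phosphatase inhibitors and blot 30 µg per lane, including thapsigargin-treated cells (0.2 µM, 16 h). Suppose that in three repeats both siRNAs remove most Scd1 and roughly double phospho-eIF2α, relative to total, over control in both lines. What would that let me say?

Four kinases phosphorylate eIF2α, and one of them, PKR, responds to double-stranded RNA, so it is reasonable to ask whether the siRNA itself could produce your signal. Efficient PKR activation generally needs roughly 30 or more base pairs, however, and your duplexes have 19. Any general response to short RNA or Oligofectamine should also occur in the control, which gets the same dose. To explain the doubling, two different Scd1 sequences would both have to activate PKR more than the control does, in both lines. That is unlikely, and their agreement also argues against ordinary off-target silencing.

Normalising to total eIF2α shows that the phosphorylated fraction has risen, while thapsigargin confirms that your blot detects the response and gives you a point of comparison. A reproducible doubling is meaningful, since a modest amount of phospho-eIF2α can inhibit much of the less abundant eIF2B. The result also makes biological sense, because reduced desaturation makes membranes more saturated, which can activate PERK in the endoplasmic reticulum. Naming that particular route would take a PERK or XBP1 splicing readout.

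You could say that depleting Scd1 roughly doubles eIF2α phosphorylation within 48 hours in both U2OS and SW480 cells. That is good evidence that these cancer cells mount a stress response when they lose their main fatty acid desaturase.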